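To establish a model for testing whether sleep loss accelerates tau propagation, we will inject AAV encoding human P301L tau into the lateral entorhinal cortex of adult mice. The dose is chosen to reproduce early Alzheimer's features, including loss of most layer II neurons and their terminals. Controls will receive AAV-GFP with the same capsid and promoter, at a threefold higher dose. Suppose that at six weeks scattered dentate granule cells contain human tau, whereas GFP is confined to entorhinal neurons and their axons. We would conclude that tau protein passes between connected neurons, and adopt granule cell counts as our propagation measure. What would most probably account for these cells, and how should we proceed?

Most readers would take this pattern as transfer of tau protein, since granule cells receive entorhinal input and GFP stays behind. The alternative is that the granule cells acquired the vector and are making human tau themselves.

Simple diffusion from the injection site, or ordinary transsynaptic passage of the capsid, should have appeared with the same capsid and promoter at three times the dose. Those explanations are therefore unlikely. The control, however, tests vector movement only in a surviving pathway. The tau dose is designed to destroy most layer II neurons and their terminals, which GFP is not expected to do.

That difference supplies a mechanism. AAV particles can travel along axons, and some can remain intact within cells for weeks. Degenerating perforant path terminals could release them directly beside granule cell dendrites. A few transduction events would then produce scattered, clearly stained cells, because each recipient continuously makes its own tau. Healthy GFP axons would retain their particles, even at the higher dose.

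Dying terminals could also release tau protein, and staining cannot separate these routes. Passive uptake would more naturally give faint or punctate labeling, while filled cell bodies and dendrites would favor local synthesis. Under either route, an effect of sleep loss on the counts could merely reflect faster entorhinal degeneration.

The likeliest explanation is thus release from degenerating neurons, with secondary vector transduction a serious possibility and, tentatively, the leading one. Granule cell counts should not yet be adopted as a propagation measure. The first step is to combine human tau staining with in situ hybridization for vector RNA in the same cells, using entorhinal neurons as the positive reference. Transcripts in the granule cells would indicate local expression, while their absence would support protein transfer. The sleep experiment should then use a dose that spares layer II, counting only cells with human tau protein and no vector transcript.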